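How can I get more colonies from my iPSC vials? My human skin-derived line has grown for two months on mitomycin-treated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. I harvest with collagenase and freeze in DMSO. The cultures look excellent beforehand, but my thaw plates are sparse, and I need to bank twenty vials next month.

Dissociate to single cells with Accutase before freezing, then thaw onto fresh mesenchymal feeders and keep bFGF out, since it suppresses recovery there. The advice to preserve clumps depends on the culture system. In yours, single cells can give more colonies without ROCK inhibitor, probably because their sheer number outweighs their poor individual survival. The evidence is limited, so try both harvests on matched wells first. Compare undifferentiated colonies around day 12, dividing each mean count by the fraction of a harvested well plated.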